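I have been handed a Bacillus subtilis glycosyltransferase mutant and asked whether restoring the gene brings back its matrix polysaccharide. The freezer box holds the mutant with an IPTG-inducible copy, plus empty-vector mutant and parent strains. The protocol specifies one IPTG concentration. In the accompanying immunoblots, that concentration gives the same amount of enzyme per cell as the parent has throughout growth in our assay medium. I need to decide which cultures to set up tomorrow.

Could induction itself hide rescue? That happens when a construct makes far more transferase than the cell needs, as an induced multicopy plasmid can. I would then look first at uninduced cultures and induce the gene in the parent too. But these blots show native enzyme levels at our dose, so there is no excess to worry about. I will induce as written, harvest replicates of the three strains at the same growth phase, and judge rescue from their polysaccharide per cell density.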